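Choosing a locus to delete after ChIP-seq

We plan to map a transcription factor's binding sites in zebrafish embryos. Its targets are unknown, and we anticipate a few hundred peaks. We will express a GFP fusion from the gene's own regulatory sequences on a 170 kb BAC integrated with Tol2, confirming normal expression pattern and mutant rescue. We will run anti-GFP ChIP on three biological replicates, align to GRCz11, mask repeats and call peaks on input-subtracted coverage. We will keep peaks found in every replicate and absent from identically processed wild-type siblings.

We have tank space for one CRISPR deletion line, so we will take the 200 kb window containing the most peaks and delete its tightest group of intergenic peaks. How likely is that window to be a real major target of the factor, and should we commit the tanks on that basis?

Your BAC is 170 kb long and your selection window is 200 kb, and that similarity is worrying. The transgenic fish carry extra copies of everything on the BAC. Wherever Tol2 inserts it, those reads will align to the native locus in GRCz11, giving you one stretch of raised coverage almost exactly the size of your window.

Input subtraction does not reliably remove this. If extra copies double both ChIP and input coverage, they also double the difference between them. Weak binding and modest nonspecific enrichment can then cross the peak threshold throughout the interval. Tol2 often delivers single copies, which would limit the inflation, but even one adds half again to the diploid dose. With a few hundred peaks spread over roughly seven thousand windows, a handful of extra calls could be enough to win.

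Your other safeguards address different problems. Rescue and normal expression make a badly behaved fusion unlikely, and masking removes most repeat pileups. Replication removes sporadic noise, but every replicate carries the BAC. Wild-type siblings expose antibody cross-reactivity, but they lack the extra DNA as well as the GFP, so peaks caused by dosage would pass that filter too.

The result would also be easy to believe, since a cluster around the factor's own gene looks like autoregulation. Some of that binding might be real, without deserving first place. Deleting it could even produce a phenotype simply by disturbing the factor's own expression, which would tell you little about its downstream targets.

I think there is a substantial risk, perhaps better than even, that your top window will be the BAC interval, so I would not commit the tanks under the present rule. Exclude the BAC's full genomic span before ranking, and score the remaining peaks by enrichment relative to input from the same transgenic embryos. The best remaining cluster will probably reflect real binding, though peak count alone cannot show that it regulates anything important. Give it the tanks once a quick qPCR in your existing mutant shows that a neighbouring gene depends on the factor.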